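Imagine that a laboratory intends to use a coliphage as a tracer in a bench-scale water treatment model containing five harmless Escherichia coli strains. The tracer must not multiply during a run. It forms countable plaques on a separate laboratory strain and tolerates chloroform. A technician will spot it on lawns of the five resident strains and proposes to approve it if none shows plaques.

Question 1. Would five blank lawns justify approval?

They would not be enough. In Acinetobacter baumannii, some phages reproduce in liquid on strains where they make no plaques, although many lawn-negative pairs are negative in liquid too. How far this applies to other genera is an open question. If one of these E. coli strains acts the same way, new phage could inflate tracer recovery, so these negatives deserve a broth check.

Question 2. How is that check performed?

For each resident strain, add 60 µl of overnight culture to 6 ml LB holding 10^4 plaque-forming units (PFU)/ml, and make three replicates. Prepare controls of tracer alone, each resident alone, and tracer with the laboratory strain. Incubate for three days at 37°C and 180 rpm, moving 60 µl into 6 ml fresh LB after the first and second days. Treat the final samples with chloroform and count plaques on the laboratory strain. That strain serves as the indicator, making phage visible even when the residents cannot.

Question 3. How do the counts decide the matter?

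Without multiplication, the most that remains is about 10^4 ÷ 100 ÷ 100, or 1 PFU/ml. Counts far above this and the tracer-only control show replication if the resident alone gives no plaques. If it does give plaques, it may harbour its own phage, and the test plaques need identifying by PCR. A single positive replicate may contain a mutant or contaminant, so repeat from the original stock. Failure on the laboratory strain means the assay needs troubleshooting.

Multiplication would not prove that the tracer suppresses the bacteria. That takes a separate comparison, such as ten hours of optical density readings at 600 nm with and without one PFU per cell, checked for clumping. Here, multiplication alone disqualifies it. Approve the tracer if it vanishes with all five residents and thrives on the laboratory strain.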